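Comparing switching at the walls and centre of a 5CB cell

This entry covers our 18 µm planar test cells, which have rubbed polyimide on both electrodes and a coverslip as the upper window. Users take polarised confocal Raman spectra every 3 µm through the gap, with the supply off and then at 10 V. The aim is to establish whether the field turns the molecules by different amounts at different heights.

1. Include both 625 cm⁻¹ (N) and 1605 cm⁻¹ (S) in every acquisition. Switching modifies the refractive index and hence the focus, so ratios of S alone can vary with height for largely optical reasons. N measures that contribution.

2. Rotate the polarisation on an undriven, uniformly aligned cell without twist. S should oscillate while N remains level, because a reference that responds to orientation cannot correct the data.

3. Select a small pinhole to separate neighbouring layers, and polarise along the rubbing axis so that tilting gives a large change in S.

4. Compute R = (S_off/N_off)/(S_on/N_on) at every height. This is the essential step, since it cancels the signal change common to both bands. Log N_off/N_on as well, because the size of the optical effect must be established for each cell.

5. Propagate the errors from all four intensities, as noise in N can mimic a difference. Claim unequal reorientation only where R differs beyond those errors.

6. State the depth resolution with your result, because a thin anchored layer can go unseen even when R is uniform.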